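An imaging physicist would naturally assume that unlit lamps emit no radio noise. Yet they can still disturb faint deuterium scans, probably because current continues to reach their drivers. Finding equal noise with the lamps on and off therefore proves little. The informative reference is a circuit cut at the breaker.

A fly geneticist might equally assume that the repressor Gal80 blacks out every cell outside a marked clone. With the eye driver GMR-Gal4, though, the larval optic nerve shines through and mimics an overshooting axon. The reason is unknown, so these cases share only a pattern: a nominal shutdown leaves enough behind to change the interpretation.

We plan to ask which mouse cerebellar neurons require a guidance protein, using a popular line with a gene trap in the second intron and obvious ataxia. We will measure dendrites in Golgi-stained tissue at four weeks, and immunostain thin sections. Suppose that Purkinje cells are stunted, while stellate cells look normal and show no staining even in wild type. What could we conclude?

The inference depends on a block whose completeness hasn't been measured. If some activity persists, whatever it supports will seem not to need it.

- The trap matches the lamp switch and the repressor.
- Any normally spliced message matches the lingering noise and the shining nerve.
- Unchanged stellate cells match the unchanged scan.
- A deletion matches the breaker.

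We could therefore mistake a common requirement for a Purkinje-specific one. Leakage is only a possibility in this line, but ataxia doesn't exclude it. The Sema6a trap also has strong phenotypes, yet apparently keeps enough function to spare retinal OFF starburst cells.

For stellate cells, conclude only that no defect was detected with this allele. To go further, breed a germline deletion, verify that the protein is gone, and compare it with the trap at the same age and on the same background. Assay the trap for correctly spliced RNA and full-length protein. Treat the stain as a separate claim, and test it by imaging entire cells with a tagged allele through development.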